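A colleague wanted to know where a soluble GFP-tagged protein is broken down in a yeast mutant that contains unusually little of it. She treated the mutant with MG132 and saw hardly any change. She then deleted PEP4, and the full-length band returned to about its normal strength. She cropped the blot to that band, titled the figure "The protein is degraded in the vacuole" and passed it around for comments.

Blots like this can arise in two ways. Vacuolar proteases may digest the protein themselves, or their absence may change the cell so that the protein is no longer marked for destruction. Shifts in amino acid supply and TORC1 signaling could do that, although this mechanism is unproven. Even complete rescue fits both accounts, so her title is premature.

She should first image wild type, both single mutants and the double mutant with CMAC, measuring GFP inside and outside the vacuole, cell by cell, in independent cultures. Next she should examine the uncropped anti-GFP blot near 27 kDa. GFP survives vacuolar digestion, so delivery should raise free GFP / (free GFP + full-length fusion) in the mutant, and deleting PEP4 should lower it. Comparing phosphatase-treated and untreated extracts can reveal whether rescue reduces phosphorylation, which would suggest an upstream effect. Her MG132 treatment also needs a known proteasome substrate as a control.

The title stands if she finds vacuolar buildup and Pep4-dependent GFP release. If the restored protein is cytoplasmic, she should report a possibly indirect requirement for Pep4 and leave the site open.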